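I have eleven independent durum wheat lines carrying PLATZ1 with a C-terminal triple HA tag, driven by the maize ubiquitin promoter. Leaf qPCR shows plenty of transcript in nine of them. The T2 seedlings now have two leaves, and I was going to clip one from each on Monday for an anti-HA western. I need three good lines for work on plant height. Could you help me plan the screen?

Wait until about the four-leaf stage and blot shoot apices. PLATZ1 can be undetectable in expanded leaves despite abundant transcript, apparently because the proteasome removes it, yet accumulate where the native gene is most active. Monday's clippings could make you discard good lines.

1. Grow spare transgene-positive siblings, since dissection destroys the shoot.
2. Peel off the leaves and collect the apex with the unelongated nodes below it. Stems just starting to elongate, nodes included, also work.
3. The tissue evidence comes from few plants, so first run apices beside leaves, with nontransgenic samples of both. Look near 32 kDa. Transiently transfected protoplasts provide a positive control, but their high plasmid dose means they cannot validate leaf sampling.
4. Compare all eleven lines at one stage in the tissue that worked.
5. If a line has transcript but no band, give its leaf protoplasts 50 µM MG132 or DMSO alone, and extract at zero, two and four hours. An MG132-dependent band suggests proteasomal turnover. Inhibitor added during grinding comes too late.

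Before measuring height, test mutant complementation, because this tag may weaken PLATZ1.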